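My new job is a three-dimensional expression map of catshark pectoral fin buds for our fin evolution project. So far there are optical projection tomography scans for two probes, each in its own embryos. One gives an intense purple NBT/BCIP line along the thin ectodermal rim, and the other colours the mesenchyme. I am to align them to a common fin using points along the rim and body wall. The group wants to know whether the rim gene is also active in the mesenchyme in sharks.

The rim is doing two jobs, carrying the signal and anchoring the alignment. I should open the autofluorescence channel first, since that much precipitate may have blacked it out.

If it has, what will warping do? My instinct says that landmarks placed under the missing rim will lift its signal clear of the mesenchyme. But the error known from limb buds runs inward, with epithelial signal ending up in the tissue beneath. A simple overlay could hand us a false evolutionary novelty, and averaging equally dark fins would preserve it.

So I will request fresh embryos and detect the rim probe with a peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde. I will fit the warp to the anatomy and carry the signal along afterwards.

I have no figure for the error in fins. Mapping a strictly ectodermal marker against a strictly mesenchymal neighbour will show its depth, and any similar overlap stays unresolved. Fluorescence may only reduce the problem, so sections must decide which layer expresses the gene. The existing scans can still supply broad outlines.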